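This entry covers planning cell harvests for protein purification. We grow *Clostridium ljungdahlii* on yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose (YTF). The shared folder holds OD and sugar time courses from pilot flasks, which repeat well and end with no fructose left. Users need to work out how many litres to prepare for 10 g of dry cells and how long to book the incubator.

1. Plot the pilot sugar consumption rate first. A plateau with fructose remaining suggests a missing nutrient, even when falling pH seems to explain it.
2. Repeat the pilot with and without 5.6 mg/L iron(II) sulfate heptahydrate (20 µM). Plain YTF leaves this organism short of iron, costing roughly 40% of the harvest and doubling the booking, though ingredient lots may differ.
3. Check that supplemented consumption accelerates until the sugar is gone, which indicates sufficient iron.
4. Divide 10 g by that culture's dry mass per litre, and book its batch time. Keep the supplement in production, since both figures depend on it.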